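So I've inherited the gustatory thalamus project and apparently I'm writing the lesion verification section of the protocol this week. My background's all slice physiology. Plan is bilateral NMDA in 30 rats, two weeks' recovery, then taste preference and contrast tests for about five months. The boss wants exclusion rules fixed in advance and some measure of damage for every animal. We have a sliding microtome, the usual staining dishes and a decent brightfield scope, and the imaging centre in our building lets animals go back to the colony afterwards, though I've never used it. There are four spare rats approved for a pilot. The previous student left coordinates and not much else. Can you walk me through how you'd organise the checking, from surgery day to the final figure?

I'd scan every rat just after surgery and confirm with NeuN histology at the end. Over five months, excitotoxic lesions shrink and scar, so final sections can understate the damage. Ask the centre now about small animal MRI: at 7 T, T2 scans can show successful infusions as bright oedema within an hour, while vehicle leaves little signal. Start with 0.3 mm coronal slices and roughly 0.1 mm pixels.

Use the pilot to test the coordinates and calibrate the scans, since this early signal isn't dependable in every lab. Give one side vehicle in two rats, scan all four at one hour and one day, perfuse at two weeks, and compare to choose your interval and a provisional cutoff. On surgery days, check flow before and after each injection and log any reflux.

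Then fix your rules, for example at least 70% neuron loss on each side, with a stated limit on damage to neighbouring somatosensory thalamus. Let scans exclude only clear misses or failures, since oedema overstates the lesion severalfold. Score blind to behaviour, and make sure you have vehicle shams.

At the end, perfuse with 4% paraformaldehyde, sink in 30% sucrose and cut frozen 40 µm sections, keeping every one because the nucleus is tiny. Alternate cresyl violet with NeuN immunostaining, which works in brightfield with DAB. Trace on NeuN, as cresyl violet also stains glia and can hide much of an old lesion. Measure surviving nucleus against shams. Without MRI, this becomes your sole measure.

For the figure, show the largest and smallest lesions on atlas plates, matched sham and lesion photographs, and each rat's damage, with exclusions marked.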